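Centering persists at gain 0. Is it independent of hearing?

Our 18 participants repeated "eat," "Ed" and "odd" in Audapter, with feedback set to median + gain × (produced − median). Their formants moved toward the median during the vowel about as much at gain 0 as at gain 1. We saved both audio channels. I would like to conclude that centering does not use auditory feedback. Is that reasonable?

Unchanged centering can arise because speakers still hear deviations to correct. Audapter estimates and filters real speech, and its errors matter when the deviations being cancelled are small. Gain 0 can leave something like half of the mid-vowel deviation. That estimate has limited support, and whether the remainder is audible is untested.

Find out what your participants received:

1. Retrack both channels with independent software, such as Praat.
2. Average formants over 5–30% and 40–60% of each vowel.
3. Take c = 1200 × log2(F / baseline median), using offline medians for each speaker, vowel and window.
4. Calculate D = sqrt(c1² + c2²), then each speaker's R = mean heard D / mean produced D in each window.
5. Verify that R is near 1 at gain 1, and look for bad tracks or constant offsets.

Report R for everyone. If it shows partial attenuation, write that a reduction of that size did not detectably change centering. Your stronger claim requires negligible heard deviation from early in the vowel.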